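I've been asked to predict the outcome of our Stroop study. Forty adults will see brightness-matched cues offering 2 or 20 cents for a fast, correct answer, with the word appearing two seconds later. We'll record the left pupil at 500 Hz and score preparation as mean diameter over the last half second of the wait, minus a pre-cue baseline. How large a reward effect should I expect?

I notice that we would be reading a slow indicator just after the thing driving it has changed. A slow indicator needs time to build up a difference, so two conditions can stand at almost the same level while climbing at quite different speeds.

Our participants will know when the word is due, and will probably save their effort for the last moment. The pupil trails behind that effort, and a baseline two seconds old probably adds drift. I should therefore expect a small effect, possibly none, even if 20 cents makes people prepare much harder. We could end up reporting that the incentive failed.

Dilation rate captures this preparation better than mean size, so I'll propose it as the primary measure. For each participant and reward level, I'll fit a straight line to the cleaned average trace from about 700 ms before the word to 300 ms after it. Cognitive responses to the word take roughly 400 ms to emerge, so those last samples still mainly reflect preparation. I'll settle the start from the pooled trace before comparing rewards. My prediction is a steeper slope for 20 cents, whether or not size differs.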